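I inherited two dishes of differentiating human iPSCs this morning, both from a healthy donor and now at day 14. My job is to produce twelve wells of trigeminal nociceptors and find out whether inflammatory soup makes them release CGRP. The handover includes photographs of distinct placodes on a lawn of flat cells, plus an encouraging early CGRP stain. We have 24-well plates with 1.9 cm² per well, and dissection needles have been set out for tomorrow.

Before using those needles, I need to consider what I would discard. That lawn is probably what keeps the neurons peptidergic. If I isolate the placodes, their CGRP will fade despite the encouraging stain. I will therefore carry every cell type forward and leave out antimitotics.

Tomorrow I will coat with Matrigel, lift both dishes completely in Accutase, and pipette gently down to single cells. A density of 200,000 cells/cm² means 380,000 per well, so I need 4.56 million in total, plus extra for staining wells. My medium needs N2, B27 minus vitamin A, 0.2 mM ascorbic acid, 20 ng/mL BDNF and 2 µM forskolin.

I won't assay before day 55. There is too little evidence to assume every donor behaves alike, so I will first check for CGRP in cells bearing a neuronal marker. My answer will be the ELISA ratio of soup to vehicle after 24 hours, with the same forskolin in each. Four hours of 80 mM KCl will show whether the cells can secrete at all.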